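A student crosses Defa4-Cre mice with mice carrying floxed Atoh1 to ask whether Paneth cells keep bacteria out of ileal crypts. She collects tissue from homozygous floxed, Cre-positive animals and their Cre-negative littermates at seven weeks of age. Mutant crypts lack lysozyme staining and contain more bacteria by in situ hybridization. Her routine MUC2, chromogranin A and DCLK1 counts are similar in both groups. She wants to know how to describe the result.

**1. What is the usual reading, and when is it flawed?**

One normally attributes the phenotype to the cells that the driver targets. That reasoning fails in older animals of this cross. By roughly six months, the small intestine can also lose goblet and enteroendocrine cells, which likewise require Atoh1, although the colon keeps them. Bacterial encroachment could then reflect missing mucus. The evidence on timing is thin, so tissue must be checked at the age of use.

**2. Does that difficulty affect these animals?**

It does not. They are seven weeks old, an age at which the cross serves as a Paneth ablation model, and her counts confirm that the other secretory lineages are present. The ordinary interpretation holds.

**3. How should she finish the analysis?**

She should calculate the fraction of crypts containing bacteria for each mouse and compare genotypes, treating mice as the replicates. She can report increased crypt colonization following Paneth cell loss, stating the age and including her lineage counts. An independent way of removing Paneth cells would strengthen the causal claim.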